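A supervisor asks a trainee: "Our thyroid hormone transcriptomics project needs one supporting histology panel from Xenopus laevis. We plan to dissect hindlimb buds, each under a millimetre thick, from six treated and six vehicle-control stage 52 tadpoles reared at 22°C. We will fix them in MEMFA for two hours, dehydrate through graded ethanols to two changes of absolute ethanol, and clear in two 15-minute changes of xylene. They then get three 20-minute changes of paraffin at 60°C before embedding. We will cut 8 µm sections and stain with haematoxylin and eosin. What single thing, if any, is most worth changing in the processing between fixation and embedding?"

Let's start with distance, because it sets all the exchange times. With buds under a millimetre thick, no point is more than 0.5 mm from a surface. If we take a diffusion coefficient of about 5 × 10⁻⁶ cm² per second for a small solvent in tissue, a rounded bud exchanges most of its contents in a few minutes. Ordinary graded ethanols and two absolute changes should therefore remove the water, and 30 minutes in xylene comfortably covers replacing the ethanol. Each bud is only around a microlitre, so carryover into millilitres of reagent is negligible.

Wax moves more slowly. If we allow it to be five times slower, we get an exchange time of roughly ten minutes, and we are giving it an hour across three changes. A soft, poorly infiltrated centre is unlikely. We can also ask whether we are overprocessing, since small embryonic specimens can turn brittle. But half an hour in xylene and an hour at 60°C are modest exposures, and the notoriously crumbly Xenopus material is yolk-rich early embryo. By stage 52 that yolk is long gone.

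Could the tissue need decalcifying? At this stage we have mostly mesenchyme under a thin epidermis. Thyroid hormone may advance cartilage formation, but buds this small should have no appreciable mineral, and early cartilage cuts readily at 8 µm.

Finally, paraffin processing will shrink the buds, perhaps by 10 to 20% in length. That would matter for absolute measurements, but we want a supporting picture of tissue organization, and both groups receive the same processing. RNA damage is likewise irrelevant to sections destined for haematoxylin and eosin.

We are left with little risk that this schedule will spoil the panel, so we would change nothing between fixation and embedding and go ahead as written.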